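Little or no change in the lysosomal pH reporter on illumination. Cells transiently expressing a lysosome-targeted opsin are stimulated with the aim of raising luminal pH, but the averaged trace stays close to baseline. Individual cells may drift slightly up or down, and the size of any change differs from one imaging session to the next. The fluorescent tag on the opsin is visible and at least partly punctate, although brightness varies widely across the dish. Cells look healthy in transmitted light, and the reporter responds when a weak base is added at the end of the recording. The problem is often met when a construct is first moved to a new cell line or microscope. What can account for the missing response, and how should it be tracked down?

The likeliest explanation is that too little working opsin reaches the lysosomal membrane to outpace the V-ATPase. Puncta can be endosomes, aggregates or cleaved tag, and averaging buries a few responders among weak expressers. Check overlap with LAMP1 or chased dextran, and plot each cell's response against its lysosomal tag brightness. If only well-targeted cells respond, use less DNA, compare 24 and 48 hours of expression, or sort a stable line.

Next comes the light, especially on a new microscope. Measure power at the sample and check the wavelength. For ChR2, 1 to 5 mW/mm² near 470 nm is a reasonable start, and a scanning laser may work poorly because each spot is lit only briefly. Reporter excitation can also activate the opsin before the baseline is recorded, so image sparsely and find cells using red light.

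Retinal may also be limiting, since its supply varies with cell line and serum. Add 1 to 5 µM all-trans retinal a few hours beforehand and keep the dishes dark.

Confirm the opsin's direction too, because an Arch-type pump in its usual orientation acidifies the lumen. Although it conducts protons, ChR2 can also acidify while the V-ATPase is active, raising pH only once the pump is blocked. Fluorescence from pHluorin is already quenched at rest, so this can look like no response. To raise pH without inhibitors, try the lysosome-targeted chloride pump NpHR3.0 at 594 nm. These directions apply to HEK293T cells and need checking in other lines.

Finally, a small rise may be cancelled by pumping or missed by the reporter. A response to weak base only proves that large changes are visible, so calibrate from pH 4 to 6.5 with nigericin and monensin. Oregon Green dextran suits resting lysosomes better than fluorescein or pHluorin.

The quickest test is one session with dishes with and without retinal, each given three light intensities, using untransfected neighbours as controls. Rescue by retinal or stronger light identifies the cause. If neither helps, repeat with a bafilomycin dose that barely shifts baseline, starting around 1 to 10 nM. A response then points to pump compensation.

If it is still flat, try the original cell line on the new microscope to separate cells from optics. Meanwhile, 10 to 20 mM ammonium chloride gives a fast, reversible, though less selective, rise.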